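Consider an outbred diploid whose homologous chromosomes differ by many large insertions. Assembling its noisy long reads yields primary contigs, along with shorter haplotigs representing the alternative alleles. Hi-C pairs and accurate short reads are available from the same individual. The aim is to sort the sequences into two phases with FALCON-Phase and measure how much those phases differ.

Make the placement script report start = 0 and end = full length for each placed haplotig, using alignment to locate it.

To see why, take a haplotig of length L. Haplotype-specific ends lack primary counterparts, so matches cover only positions s through e. Default mincing keeps e − s bases and discards s + (L − e), which chaining cannot recover. Across haplotigs, this can reach tens of megabases.

Discarded heterozygous sequence leaves half-depth read k-mers unmatched, so verify that these barely increase across both phases combined. Finally, compare unzip-style haplotigs with phased primaries, since pseudohaplotypes fill missing stretches with copies that look homozygous.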